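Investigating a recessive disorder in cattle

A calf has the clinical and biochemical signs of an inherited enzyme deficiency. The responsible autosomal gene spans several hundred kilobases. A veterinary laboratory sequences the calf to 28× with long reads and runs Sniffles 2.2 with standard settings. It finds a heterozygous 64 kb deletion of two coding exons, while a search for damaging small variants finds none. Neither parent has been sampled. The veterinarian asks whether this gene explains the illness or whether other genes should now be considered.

An affected animal with only one damaged allele should prompt a search for an uncalled second event. Above 50 kb, Sniffles tests depth inside a candidate against its flanks. The expected ratio for a heterozygous deletion, 0.5, lies near the rejection threshold of about 0.66. Uneven coverage can therefore eliminate one deletion while another passes, and the calf's genotype is still undetermined.

Plot binned depth over the gene and a few megabases on each side, widening the bins until normal regions are steady. Calculate copy number as 2 × local depth / diploid baseline. Values near one, three and four suggest deletion, duplication and triplication.

Next, rerun with `--long-del-coverage 1.5 --long-dup-coverage 1.1`, accepting new calls only where junction reads and depth boundaries agree. This can restore a deletion, but large gains may stay uncalled even after realignment and should be assessed by depth or optical mapping. Phase any two variants before declaring both alleles damaged.

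Experience with these settings comes from a few human samples, so test them on known bovine variants.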